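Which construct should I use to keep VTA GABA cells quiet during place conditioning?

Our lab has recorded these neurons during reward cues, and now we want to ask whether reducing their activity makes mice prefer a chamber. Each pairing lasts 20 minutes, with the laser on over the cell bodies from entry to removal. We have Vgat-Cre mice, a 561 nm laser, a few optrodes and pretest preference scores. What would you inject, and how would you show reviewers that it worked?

Most people would pick eArch3.0 for its big currents and show a raster of cells pausing during a short flash. That raster says nothing about the rest of a pairing. In VTA GABA neurons, Arch's effect can fade inside a minute, so your mice might show no preference simply because they were barely inhibited.

Use eNpHR3.0. Despite its reputation for inactivation, it can suppress these cells for 30 minutes in awake mice. The evidence is thin and reports from different labs conflict, so verify it on your rig.

1. Put about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 into each side of the VTA, then wait four weeks or more.

2. Deliver steady 561 nm light at roughly 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only mice get identical illumination. If you turn the power down to limit heating, recheck how long suppression lasts.

3. In optrode pilots, give one-second pulses ten seconds apart. Keep units whose drop in firing beats 95% of the differences from shuffled on and off bins. This only tells you which cells respond.

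4. Now do the decisive test by leaving the laser on for all 20 minutes. Compute 100 × light-on rate / light-off rate, binning by seconds through the first minute and by minutes after that. Take the reference under the same behavioral conditions, since handling stress alters firing. A whole-session mean could conceal recovery.

5. Run one-sample tests against 100% for each bin, with Bonferroni correction, and see whether the end is about as suppressed as the beginning. A climb toward 100% means the cells are escaping.

Record past laser offset too, because chloride loading and rebound could affect what the mice learn. When you write it up, describe the suppression you measured without assuming complete silence.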